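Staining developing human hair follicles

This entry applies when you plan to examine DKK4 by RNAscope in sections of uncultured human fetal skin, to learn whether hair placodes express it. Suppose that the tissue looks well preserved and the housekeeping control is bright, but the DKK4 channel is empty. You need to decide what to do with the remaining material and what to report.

Validate the probe on WNT-stimulated pieces of the same specimen before changing any staining conditions. Uncultured human fetal placodes give essentially no DKK4 signal, unlike mouse placodes, so repeated optimisation on native sections uses up tissue without showing whether the probe works.

1. Place live pieces on filters in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours at 37°C. Culture a vehicle control alongside, then fix and stain both. These conditions work in week 12 scalp. If everything is already fixed, reserve live pieces from the next specimen.
2. Fix the uncultured portion promptly. This is a precaution, as loss of DKK4 during storage is unproven.
3. Co-stain that portion for DKK4 and EDAR, with a negative control probe. EDAR shows that the section contains placodes, and FGF20 or SHH also serves. Other mouse markers may not transfer: human placodes lack KRT17 enrichment, for example.
4. Display E17 mouse back skin, uncultured human skin, vehicle explants and stimulated explants together, using the correct probe for each species.
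5. Read native expression from the uncultured sections alone. Week 14 torso and week 16 fingerprint ridges are blank. Expect the same at other fetal ages, with less certainty for face and scalp at weeks 10–12.

Two positive findings should not send you back to optimisation. Endpoint RT-PCR detects DKK4 in uncultured skin, so a band is compatible with an empty slide. Week 12 scalp also stains weakly after 20 hours without added WNT, probably because of the culture itself.

When stimulated explants stain and EDAR-positive uncultured placodes do not, end the troubleshooting. Report DKK4 as below in situ detection at the age and body site examined.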